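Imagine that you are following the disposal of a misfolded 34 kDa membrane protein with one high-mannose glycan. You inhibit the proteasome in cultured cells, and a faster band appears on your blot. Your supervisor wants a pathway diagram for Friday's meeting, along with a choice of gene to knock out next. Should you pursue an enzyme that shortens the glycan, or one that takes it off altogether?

Most people would run one deglycosylated control and accept a rough match, but that match could conceal a remaining sugar. Instead, digest the glycosylated protein separately with Endo H and PNGase F, and load them side by side, with your unknown beside PNGase F. Endo H leaves one GlcNAc, just 0.2 kDa, which can visibly retard a protein like this. Evidence is sparse, so check that your digests separate reproducibly. If they do, matching PNGase F favors complete removal, and running slightly higher favors shortening. Otherwise, this blot cannot choose your gene.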